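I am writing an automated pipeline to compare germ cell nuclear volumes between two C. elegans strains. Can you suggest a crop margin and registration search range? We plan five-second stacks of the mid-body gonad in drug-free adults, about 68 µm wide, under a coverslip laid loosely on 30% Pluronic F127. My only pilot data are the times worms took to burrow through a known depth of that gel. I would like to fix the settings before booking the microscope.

The usual first move is to divide gel depth by crossing time and size the margin from that. However, net burrowing can be about ten times slower than crawling. Your adults would move around 120 µm within each stack, and roll too, distorting volumes however wide you make the search.

Change the mount first. Spacers of 40 µm still leave some 25 µm of motion. Getting down to 1–2 µm requires friction from pressing the body to just under half its diameter, so use 30 µm polystyrene beads.

Keep beads and F127 mixed at 4°C. Place the worms in 10 µL of buffer, put the mixture around them and on the coverslip, and press evenly until one bead layer supports the glass. Finish within two minutes and let it gel at room temperature. Worms generally recover well from sessions of ten minutes or less.

Not all labs get the same stillness, so track nuclei in several animals from each strain at five-second intervals. Set your margin and search range comfortably above the largest shifts, probably a few microns for internal structures. If you see tens of microns, suspect too wide a gap and remount.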